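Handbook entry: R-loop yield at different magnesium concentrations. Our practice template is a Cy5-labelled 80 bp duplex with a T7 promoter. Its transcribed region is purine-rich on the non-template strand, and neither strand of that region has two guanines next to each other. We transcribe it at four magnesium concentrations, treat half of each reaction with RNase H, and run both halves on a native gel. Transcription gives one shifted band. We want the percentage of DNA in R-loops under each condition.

1. Read the displaced strand's sequence first. A stable G-quadruplex there, especially one with short loops, can let an R-loop partly survive mild RNase H treatment. Such templates need counting from the undigested lane, with bands identified by nucleotide analogues and a quadruplex-only marker. That protection varies between labs and needs checking for each template. This template has no guanine runs to build a quadruplex, so ordinary RNase H subtraction is appropriate.
2. Quench both halves with about 10 mM EDTA and 0.08% SDS, without heating. SDS releases polymerase that could shift the band further, and avoiding heat preserves the hybrid.
3. Run them beside untranscribed DNA on a 10% native gel at 4 °C, so that you can see which signal depends on transcription.
4. Excite Cy5 directly and express the shifted band as a percentage of its lane, which corrects for loading.
5. Confirm once, with a time course, that digestion reaches completion, because enzyme stocks vary.
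6. Subtract the digested percentage from the undigested percentage. Report this as the R-loop yield at each magnesium concentration.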